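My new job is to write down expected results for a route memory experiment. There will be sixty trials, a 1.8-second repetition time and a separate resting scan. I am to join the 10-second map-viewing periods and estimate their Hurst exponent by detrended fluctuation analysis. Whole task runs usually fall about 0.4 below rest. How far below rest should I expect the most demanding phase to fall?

I would be carrying an expectation from continuous recordings over to a patchwork. Slopes across timescales need not survive that change. A repeating event may flatten the original slope, and patching may alter that influence, though this is unproven.

The route trials are my repeating event. If I predicted an even wider gap, I would probably be disappointed, and might decide that map viewing barely engages anyone.

Splicing short phases generally raises task BOLD exponents, leaving them near segmented rest. I will predict roughly 0.9 to 1.0 overall, with only a small gap, while allowing that strongly engaged regions may stay low. To find those, I will shuffle 10-second pieces of rest into an equally long reference, splice the recall phase too, fit a common straight range of small scales, and compare the three in each region.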